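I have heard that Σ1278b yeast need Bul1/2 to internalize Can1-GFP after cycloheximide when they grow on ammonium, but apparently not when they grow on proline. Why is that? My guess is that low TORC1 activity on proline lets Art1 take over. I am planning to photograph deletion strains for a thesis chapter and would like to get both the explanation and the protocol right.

Nobody knows the reason for the difference. The evidence on proline is limited, but it suggests that Art1 is unnecessary there too, so it does not support a takeover.

What happens on ammonium is clear. With Can1 substrates absent, cycloheximide causes Bul1/2-dependent ubiquitylation and sends the permease to the vacuole, whether or not Art1 is present. The likely trigger is TORC1 hyperactivation, perhaps assisted by a block in recycling. Cycloheximide increases phosphorylation of the TORC1 readout Npr1 even on ammonium, so you have no need for proline's low baseline, and choosing it could cost you the Bul1/2 phenotype.

For your chapter, proceed as follows.

1. Express wild-type Can1-GFP from the GAL1 promoter in wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells. Avoid Can1 E184Q, which responds through Art1 even under these conditions.
2. Grow them at 29 °C in minimal medium, pH 6.1, containing 2–3% galactose and 10 mM ammonium sulfate. The medium is your most important choice. Exclude arginine, which drives mainly Art1-dependent endocytosis, along with lysine and histidine, which may uncover the site Art1 recognizes.
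3. Add 3% glucose for one hour to shut off the promoter. Give 50 µg/mL cycloheximide for three hours, then photograph treated and untreated cells.
4. Give separate samples 5 mM arginine as a positive control. Deleting ART1 will weaken that response greatly without eliminating it.
5. Harvest samples after 30 minutes of cycloheximide and immunoblot for Can1 ubiquitin conjugates.
6. Confirm TORC1 stimulation by the slower migration of Npr1. Adding 200 ng/mL rapamycin 15 minutes after cycloheximide suppresses this shift.

Expect vacuolar signal in the wild type and art1Δ, and surface retention in both strains lacking Bul1/2. Leave the takeover explanation out of the chapter, and describe the result as a Bul1/2 requirement in cells grown on ammonium without Can1 substrates.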